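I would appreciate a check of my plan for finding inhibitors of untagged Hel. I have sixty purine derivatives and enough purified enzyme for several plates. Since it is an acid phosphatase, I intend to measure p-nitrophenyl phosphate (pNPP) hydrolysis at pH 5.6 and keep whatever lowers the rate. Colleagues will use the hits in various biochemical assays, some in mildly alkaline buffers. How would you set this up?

Spend some of that enzyme on a second screen at pH 8. Hel is inhibited there by 100 µM cyclic AMP, which stimulates it at pH 5.6. The reason is unresolved, but your present selection rule would discard that inhibitor.

Prepare 50 mM sodium acetate, 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 at pH 5.6. Try the same recipe with Tris replacing acetate for pH 8. Test all sixty derivatives at 100 µM in both, with 15 nM Hel and 1 mM pNPP. Each buffer needs controls without ligand and blanks without enzyme.

Withdraw 60 µL at intervals into 100 µL of 3 M NaOH, which makes the product colour comparable, and measure at 405 nm. Extend the alkaline incubation if its control barely rises. Calculate activity as the blank-corrected linear rate divided by that buffer's control rate.

Keep every derivative that repeatedly lowers activity in either screen, even if it raises it in the other. Then confirm each at the pH and in the buffer your colleagues will use.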